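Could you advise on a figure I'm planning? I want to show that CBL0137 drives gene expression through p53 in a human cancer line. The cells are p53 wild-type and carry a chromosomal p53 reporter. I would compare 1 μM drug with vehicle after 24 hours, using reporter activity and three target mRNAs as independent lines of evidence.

Both can rise without p53. CBL0137 activates integrated reporters in p53-deficient cells and induces the endogenous targets largely independently of p53, possibly by stripping nucleosomes from promoters where polymerase is paused. Laboratories differ in what they find, so test this in your line. Treat matched wild-type and knockout cells for 24 hours with vehicle, closely spaced doses around 1 μM, and etoposide, which should work only in the wild type. Compare absolute and fold increases for both assays. Write "through p53" only for the responses that disappear with the knockout.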